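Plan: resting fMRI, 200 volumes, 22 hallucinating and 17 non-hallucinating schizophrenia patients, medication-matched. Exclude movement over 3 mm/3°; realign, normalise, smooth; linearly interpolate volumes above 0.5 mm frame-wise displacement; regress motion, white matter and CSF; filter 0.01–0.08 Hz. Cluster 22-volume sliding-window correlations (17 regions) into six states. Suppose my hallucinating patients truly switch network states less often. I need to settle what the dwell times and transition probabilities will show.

Let's follow one patient through the scan. Assuming a TR near 2 s, she lies there for about seven minutes, settling in, perhaps hearing voices, perhaps growing drowsy. Her brain holds a coupling pattern and then leaves it, and we watch through a window about 44 s wide. She needn't hallucinate during those minutes if slower switching is a trait of her group. Drowsiness could lengthen her visits too, but it would have to differ between groups, and medication matching removes the most obvious reason for that.

Now she swallows and her head shifts. Her brain carries on, but we replace a few volumes with a straight line. Could that manufacture stability, or could leftover motion manufacture a switch? Two replaced volumes span about 4 s, while the fastest cycle our filter retains lasts 12.5 s, so we lose fairly little, and most of the window is untouched. Regression reduces the residue further. To erase or reverse a real difference, we would need repeated artefacts or gaps filling perhaps a quarter of many windows, concentrated in one group. The 3 mm limit doesn't exclude that, but nothing here suggests it. Comparing frame-wise displacement and interpolated counts between groups will tell us.

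Finally, suppose she visits another state for ten seconds and returns. Our window will probably blur that away. Her 179 windows contain only about nine non-overlapping stretches, so we record a handful of switches, some caused by noise. That tends to shrink the group difference while preserving its direction.

We should therefore expect longer mean dwell times in the hallucinating patients, fewer transitions, higher probabilities of staying in the same state and lower overall probabilities of moving to another. Staying probabilities will be high in both groups because neighbouring windows share 21 volumes. For illustration, 0.96 versus 0.94 means dwell times of roughly 25 versus 17 steps. Total time in each state needn't differ, and with 22 versus 17 patients, overall switching should show the effect more clearly than any single transition.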